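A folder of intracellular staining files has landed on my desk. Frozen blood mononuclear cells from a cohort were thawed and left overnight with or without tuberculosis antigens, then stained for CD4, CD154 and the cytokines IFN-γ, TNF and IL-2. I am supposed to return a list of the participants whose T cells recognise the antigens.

Subtracting background from CD154 is tempting, but its noise and non-specific activation could greatly lengthen my list. I will count CD4 cells making any of the three cytokines instead, comparing each person's paired counts by one-sided Fisher's exact test. A responder needs both a Benjamini–Hochberg adjusted value of 0.01 or less and at least three times their unstimulated frequency. Weak responses will slip through. Since evidence on CD154 is thin and labs disagree, I will check which readout separates our own donors by interferon-gamma release assay status.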